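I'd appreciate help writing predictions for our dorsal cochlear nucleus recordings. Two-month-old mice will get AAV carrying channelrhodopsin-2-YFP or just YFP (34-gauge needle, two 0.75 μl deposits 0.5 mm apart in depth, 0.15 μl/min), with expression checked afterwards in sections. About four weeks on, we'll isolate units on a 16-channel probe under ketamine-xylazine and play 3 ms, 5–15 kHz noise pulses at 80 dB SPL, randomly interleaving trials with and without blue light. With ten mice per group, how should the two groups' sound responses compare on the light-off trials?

Let's start with what the probe reports: spikes from neurons near its contacts, driven by sound through the cochlea and auditory nerve. With the light off, channelrhodopsin is essentially closed, so it should add no drive. If the opsin were not expressed at all, we would see the same ordinary sound responses, which means these trials give us a baseline but say nothing about whether the optogenetics works.

Could the injection hide that response? We are putting 1.5 μl into a small nucleus, so some local injury is plausible, and because both groups are injected, they could match simply by being equally impaired. But losing the response would take extensive destruction of the nucleus or its input, or a threshold shift of several tens of decibels. We have a fine needle, slow delivery, four weeks of recovery and an untouched cochlea, and 80 dB at 5–15 kHz is well above threshold for young mice. A local scar might cost us some units, but deafness is unlikely. Clear sound-locked firing would settle that directly, and the sections will reveal any gross lesion.

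Could light trials spill over into dark ones? The channel closes within tens of milliseconds, so ordinary trial spacing of a few hundred milliseconds or more should clear the direct effect. Prolonged, strong stimulation could leave some adaptation in the opsin group, which we can check by sorting dark trials according to the preceding trial, but it should be minor with brief pulses.

We should therefore predict clear, short-latency sound responses in both groups on light-off trials, with no systematic difference in evoked rate, latency or proportion of responsive units. Individual units will vary with cell type and tuning, and both groups share the anaesthetic's effects. Any opsin-dependent difference should emerge on the light-on trials.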